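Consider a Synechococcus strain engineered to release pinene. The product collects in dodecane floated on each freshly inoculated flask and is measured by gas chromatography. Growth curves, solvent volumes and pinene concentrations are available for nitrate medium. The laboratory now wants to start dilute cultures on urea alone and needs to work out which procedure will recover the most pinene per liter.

Retest dodecane tolerance on urea, and if the cells are sensitive, give them about 72 hours of growth before adding it. The reason follows from how a titer builds up.

Let X(t) be biomass per culture volume, q(t) the production rate per unit biomass, and f(t) the fraction of product captured. Then:

Recovered titer = ∫ q(t) × X(t) × f(t) dt.

Adding solvent at inoculation maximizes f, which is best provided that q and X are unaffected. Nitrate records cannot establish that for urea, because solvent tolerance can depend on the medium.

Now split the integral at 72 hours. Waiting forfeits the first portion, which is probably small because there are few cells. Early inhibition reduces X through the much longer second portion, when most product is made. A sensitive culture can therefore lose more from early trapping than it gains.

The procedure follows from these terms.

1. Wash the cells twice in nitrate-free medium and inoculate at equal density.
2. Prepare urea cultures and nitrate controls. Urea carries two nitrogen atoms, so match each 1 mM dose with 2 mM nitrate.
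3. In each medium, run triplicates with 20% (v/v) dodecane added immediately, at 72 hours or never. Leave it on once added.
4. Divide each overlaid culture's growth by solvent-free growth in the same medium. A ratio clearly below one indicates solvent inhibition.
5. Measure the integral as (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.
6. Select the timing with the largest titer. Dividing by biomass would conceal the loss in X.
7. If inhibition remains, try a longer wait or a heavier inoculum. If immediate addition leaves growth intact, keep it.

The 72-hour figure rests on limited evidence from Cyanothece PCC 7425, and the mechanism is unknown. These steps will show whether it transfers to Synechococcus.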